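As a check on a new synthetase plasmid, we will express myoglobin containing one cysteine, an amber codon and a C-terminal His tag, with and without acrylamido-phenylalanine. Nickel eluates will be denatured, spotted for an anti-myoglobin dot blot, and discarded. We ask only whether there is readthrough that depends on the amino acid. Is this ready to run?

Review: A protein able to cross-link is being purified here, and such proteins can join to each other as well as internally. Tagged, nickel-purified myoglobin with this residue can oligomerize, for reasons not understood, which is why staple sites are best judged on tag-free material.

To mislead, however, the effect needs a readout that depends on the monomer fraction. Yours asks only whether translation reached the tag, and a dimer is as good evidence of that as a monomer. Go ahead as written. Process equal amounts of cells, spot equal volumes, and look for a clearly stronger signal from the supplemented culture.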